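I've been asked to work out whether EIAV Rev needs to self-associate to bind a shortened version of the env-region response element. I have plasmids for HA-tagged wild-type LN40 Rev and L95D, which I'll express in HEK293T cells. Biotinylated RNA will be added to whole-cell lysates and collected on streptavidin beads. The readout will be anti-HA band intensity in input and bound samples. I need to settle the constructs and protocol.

L95D would be the wrong choice if I were testing why export fails in these cells. There it loses nuclear localization on top of self-association, and even a short transcript that tolerates poor multimerization goes unsupported. But my RNA meets Rev after lysis, so nuclear import plays no part. L95D also still binds the env-region element in lysates, which gives me a positive control. I can use the plasmids as they are.

1. I'll transfect parallel dishes with wild type, L95D and empty vector, and harvest them together.

2. I'll prepare whole-cell lysates identically, keeping them cold with protease and RNase inhibitors. After clearing them, I'll blot for HA and match the Rev inputs, using empty-vector lysate to keep total protein equal.

3. I'll fold three biotinylated RNAs: the shortened element, the full element and an unrelated RNA of similar size to the shortened one. Each reaction gets the same molar amount, and a beads-only tube will show background sticking.

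4. After saving an input sample, I'll incubate each lysate with each RNA, with tRNA as a nonspecific competitor. Then I'll add the beads, wash every tube the same way and elute in sample buffer.

5. I'll run input and bound material on the same blot and quantify within the linear range. For each protein, I'll subtract the unrelated-RNA signal from the bound signal and divide by input. I'll repeat this with independently prepared lysates.

6. I'll compare mutant with wild-type recovery on each element. If both proteins come down well on the shortened RNA, I'll conclude that binding it doesn't require normal self-association. If wild type binds both RNAs while L95D binds only the full element, I'll report that as evidence that binding the shortened one relies on self-association.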